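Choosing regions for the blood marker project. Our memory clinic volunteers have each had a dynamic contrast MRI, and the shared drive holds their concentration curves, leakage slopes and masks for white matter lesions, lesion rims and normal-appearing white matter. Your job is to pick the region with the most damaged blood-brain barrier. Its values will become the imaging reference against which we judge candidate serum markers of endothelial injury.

The Patlak slope (PS) reflects permeability multiplied by vessel surface. Picking the steepest slope could therefore lead us to a marker of vascularity.

1. Remove voxels with cerebrospinal fluid probability above 0.05, because fluid can inflate lesion PS.
2. Fit each region's averaged curve and keep both PS and the intercept, plasma volume (vp). Averaging reduces noise.
3. Compare vp across regions and plot PS against it. Labs find lesion and rim vp shifted in either direction, so we must establish our own pattern.
4. Run `mmrm(PS ~ region + vp + us(region | id), data = d)`, then rerun it without vp. This step matters most, because the ranking may change.
5. Tabulate regional vp, its effect and both sets of contrasts with confidence intervals. A region elevated in both models is the best-supported reference, although higher permeability remains unproven.
6. Keep any region whose excess disappears as an unresolved candidate. Fewer, wider lesion vessels hold more plasma for their wall area, so adjustment can erase real damage. Settling this requires a separate surface estimate.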